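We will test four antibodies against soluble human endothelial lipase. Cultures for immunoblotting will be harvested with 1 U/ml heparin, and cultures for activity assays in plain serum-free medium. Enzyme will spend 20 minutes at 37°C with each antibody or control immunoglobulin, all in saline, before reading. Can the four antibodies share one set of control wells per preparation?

Reviewer's comment: A shared control needs thought whenever a fragile protein is kept warm. Activity drains away throughout the wait, and anything that hastens the loss in only some wells gets scored as inhibition. Heparin caught my eye because, at 1 U/ml and 37°C, it cuts this enzyme's half-life from about 25 minutes to 15. Wells containing it would need a baseline of their own.

However, it goes only into the cultures for blotting. Neither the assayed medium nor the antibodies contain any, and the control wells already undergo the same 20 minutes of spontaneous decay. Share the controls as proposed, and report one minus the ratio of antibody to control activity within each preparation.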